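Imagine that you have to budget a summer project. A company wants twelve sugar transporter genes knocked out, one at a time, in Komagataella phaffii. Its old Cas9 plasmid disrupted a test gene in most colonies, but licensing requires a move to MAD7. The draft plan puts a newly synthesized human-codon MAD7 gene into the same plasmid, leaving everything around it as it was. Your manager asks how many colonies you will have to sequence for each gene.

Choose the MAD7 coding sequence and its nuclear localization signal together, and measure their performance before you promise a number. That old plasmid probably carries the SV40 signal, which serves Cas9 well but usually leaves MAD7 nearly ineffective in this yeast. Replace it with the signal from K. phaffii Set7, fused in frame at the C terminus.

Then look at the gene itself. Even with Set7, different human codon optimizations can differ about fourfold in editing. Copy a sequence validated with Set7 exactly, and forbid the vendor to reoptimize it. Failing that, compare several.

Now target GUT1, score 40–70 random colonies for poor growth on glycerol, and sequence several. With an edited fraction p, your chance of finding a mutant among n colonies is 1 − (1 − p)^n. Ten colonies are almost certain to suffice at p = 0.6, but give only about one chance in three at p = 0.04.

Treat that pilot as optimistic, because the evidence for these pairings is narrow and other genes can be much harder. Budget several guides per transporter.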